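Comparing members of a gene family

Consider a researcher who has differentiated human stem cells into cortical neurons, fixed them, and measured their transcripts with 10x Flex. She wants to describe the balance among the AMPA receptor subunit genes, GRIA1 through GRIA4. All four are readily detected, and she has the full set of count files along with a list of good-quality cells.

Most people would begin by setting the four gene totals side by side. Each total, however, usually combines three probe pairs, and these can be very unequal. One may yield over a hundred times as much as another. A subunit with a single productive probe can thus seem about a third as abundant as an equally expressed subunit with three.

The researcher should first turn to the raw probe-by-barcode matrix. Using all her real cells, including those with zero counts, she computes the mean of each probe and divides it by the largest mean for that gene. She can then set aside probes scoring below 0.2, average the remainder within each cell, and normalize. The divisor matters most: a gene with two retained probes is divided by two, whereas dividing every gene by three preserves the distortion.

This procedure is a heuristic whose accuracy remains unproven. She should repeat it at 0.1 and 0.3, verify that the dominant probes mark neurons, and compare the outcome with the ordinary totals. Even a stable order does not give absolute transcript numbers.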